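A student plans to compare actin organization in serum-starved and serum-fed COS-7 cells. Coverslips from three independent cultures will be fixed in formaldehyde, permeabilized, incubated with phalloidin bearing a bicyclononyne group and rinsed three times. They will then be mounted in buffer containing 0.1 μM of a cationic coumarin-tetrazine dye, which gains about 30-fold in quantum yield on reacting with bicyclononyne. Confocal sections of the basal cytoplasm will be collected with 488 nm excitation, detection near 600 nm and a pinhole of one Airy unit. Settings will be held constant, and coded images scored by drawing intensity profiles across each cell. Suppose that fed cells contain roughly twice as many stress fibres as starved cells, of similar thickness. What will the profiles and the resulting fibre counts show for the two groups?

If the counts came out wrong despite constant settings and coded scoring, the step to suspect would be mounting in dye without a final wash. Background could hide fibres, and coding the images would not reveal the loss.

Free dye is the first candidate. At 0.1 μM and one-thirtieth of the product's quantum yield, it glows roughly like 3 nM of reacted dye. Actin in a stress fibre, even averaged over the confocal volume, is roughly tens of micromolar or more. Labelling just 1% of it would give a signal tens of times above this background, and the pinhole rejects most light from the overlying buffer.

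Non-specific binding could concentrate the cation on membranes or nucleic acids. However, unreacted dye remains largely quenched, so it would need roughly hundredfold to thousandfold enrichment to compete. Fixed, permeabilized mitochondria have no membrane potential to drive accumulation, and any nuclear or perinuclear staining would look unlike long, straight basal fibres. Modest haze is plausible, but loss of the fibres is unlikely. A coverslip without phalloidin would show its extent.

Dye supply is the other candidate, since a 10 μL mount holds only 1 pmol and might not saturate the bound phalloidin. That would reduce brightness, but partial labelling already gives ample contrast, and the score depends on the number of peaks rather than their height. With fibres of similar thickness, neither group should lose many below the detection limit.

The profiles should therefore show distinct peaks of similar width above a low baseline in both groups, with roughly twice as many peaks in fed cells. The fibre counts should recover the approximately twofold difference, and the unwashed mounting can stay as planned.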